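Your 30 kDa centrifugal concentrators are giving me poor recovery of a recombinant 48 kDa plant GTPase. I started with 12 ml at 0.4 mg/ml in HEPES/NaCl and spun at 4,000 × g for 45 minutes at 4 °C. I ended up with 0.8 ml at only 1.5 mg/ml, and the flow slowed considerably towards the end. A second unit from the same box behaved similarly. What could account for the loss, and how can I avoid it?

The likeliest cause is protein aggregating at the membrane, where the local concentration becomes very high during a long, uninterrupted spin. You recovered 1.2 mg of 4.8 mg, or 25%, and the slowing flow fits a fouled membrane. Some protein may also be passing through, since 48 kDa is fairly close to a 30 kDa cutoff. Simple adsorption rarely accounts for several milligrams.

To tell these apart, measure the flow-through by Bradford or run it on a gel, as any free nucleotide will distort A280. If all the missing protein passed through, it will contain about 0.3 mg/ml. In that case, switch to a 10 kDa unit, and send the lot number to technical support so that a membrane fault can be considered. If it contains little protein, leave 0.5 ml of buffer on the used membrane for ten minutes, pipette gently and collect it, which may recover some. A subsequent rinse with SDS sample buffer will reveal any deposited aggregate on a gel.

For aggregation, use a buffer-rinsed unit at about 2,000 × g and stop every five to ten minutes to mix gently. Try a small portion first with 5 to 10% glycerol, around 300 mM NaCl and a pH at least one unit from the protein's pI. Many GTPases are also more stable with 2 to 5 mM magnesium chloride and 50 µM GDP. Avoid GTP if yours can polymerise.

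Measure the concentration as you go. If it levels off near 1.5 mg/ml while the volume keeps falling, you have probably reached the solubility limit in that buffer and should stop. Should losses persist, bind the protein to a 1 ml ion exchange column at low salt and step elute it, or dialyse against 10 to 20% PEG 20,000 using 3.5 kDa tubing.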